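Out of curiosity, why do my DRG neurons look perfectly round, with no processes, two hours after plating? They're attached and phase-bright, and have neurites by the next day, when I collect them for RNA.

That's normal. Dissociation shears off their axons, and DRG cell bodies are naturally round, with no dendrites and just a single stem axon in the animal. At two hours they have resealed and attached, but forming growth cones and extending visible neurites usually takes several more hours.

Attached, phase-bright cells with neurites the next day are just what you want, so carry on with your RNA collection.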